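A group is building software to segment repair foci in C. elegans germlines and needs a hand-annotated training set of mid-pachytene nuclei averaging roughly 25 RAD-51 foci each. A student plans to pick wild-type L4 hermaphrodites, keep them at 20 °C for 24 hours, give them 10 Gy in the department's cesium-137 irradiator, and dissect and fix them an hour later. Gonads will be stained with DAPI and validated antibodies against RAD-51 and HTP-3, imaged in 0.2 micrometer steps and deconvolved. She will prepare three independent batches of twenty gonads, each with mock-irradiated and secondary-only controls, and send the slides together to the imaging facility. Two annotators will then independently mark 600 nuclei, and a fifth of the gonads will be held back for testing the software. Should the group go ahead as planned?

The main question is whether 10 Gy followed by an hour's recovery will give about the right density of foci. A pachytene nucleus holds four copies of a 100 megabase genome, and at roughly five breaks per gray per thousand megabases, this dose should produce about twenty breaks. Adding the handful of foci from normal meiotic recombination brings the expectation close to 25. That figure assumes each predicted break becomes a visible focus, so what happens if the conversion is poor? Breaks that are already repaired, lack RAD-51 or overlap would all lower the count, and nobody would notice until all sixty gonads were prepared.

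The size of the shortfall cannot be calculated and is known only from counting foci in irradiated worms. Standard break yields tend to overpredict induced foci about threefold, for unresolved reasons. A dose of 10 Gy is likely to give only about a dozen in total, and 25 probably needs around 30 Gy. Results vary between laboratories, so the group should check with its own staining and imaging.

The student should first run a pilot at 0, 10, 20, 30 and 45 Gy, fixing after one hour and counting mid-pachytene foci in at least six gonads per dose across two replicates. She should interpolate the dose that gives 25 and confirm it in an independent batch before preparing the training set.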